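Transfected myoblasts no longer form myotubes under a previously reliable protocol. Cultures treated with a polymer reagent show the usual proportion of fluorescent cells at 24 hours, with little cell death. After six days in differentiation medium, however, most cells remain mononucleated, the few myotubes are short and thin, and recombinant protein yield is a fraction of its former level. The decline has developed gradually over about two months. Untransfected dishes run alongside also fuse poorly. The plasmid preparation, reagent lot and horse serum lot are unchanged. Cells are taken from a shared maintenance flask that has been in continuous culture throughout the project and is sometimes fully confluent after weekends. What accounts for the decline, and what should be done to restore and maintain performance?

The maintenance culture has most likely lost its capacity to differentiate through prolonged passage and repeated confluence. Each time the flask overgrows, the most fusion-competent myoblasts leave the cell cycle, so splitting gradually enriches for cells that fuse poorly. Failure in untransfected dishes, with normal fluorescence at 24 hours, argues against transfection as the cause. Yield falls because there is less myotube mass and cells that keep dividing dilute the plasmid.

Replace the culture with an early-passage vial, since better handling will not reverse the selection. Before discarding the flask, test it for mycoplasma, which is the next most likely cause and can produce the same gradual decline without visible contamination. If it is positive, discard exposed cultures and opened media, and test the frozen stock.

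To confirm the diagnosis, give the thawed cells two passages to recover, then differentiate old and new cells, untransfected, in the same medium. Good fusion by days 4 to 6 in only the new cells places the fault in the old culture. If both fail, make fresh medium with a newly thawed serum aliquot, as even an unchanged lot can deteriorate in storage, and check incubator temperature and CO2. If no early stock fuses well, obtain new cells from a cell bank.

To maintain performance, freeze 10 to 20 vials within the first few passages. Keep a dedicated flask below about 60 to 70% confluence, splitting every two days and seeding lightly before weekends, around 1,000 to 2,000 cells per cm² for a fast line such as C2C12. Only dishes intended for differentiation should approach confluence. Record passage numbers and return to a fresh vial after about ten passages or one month.

Include an untransfected dish in each production run and photograph it on a fixed day. Comparison with a reference image from a good run will reveal drift before it costs several batches of protein.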